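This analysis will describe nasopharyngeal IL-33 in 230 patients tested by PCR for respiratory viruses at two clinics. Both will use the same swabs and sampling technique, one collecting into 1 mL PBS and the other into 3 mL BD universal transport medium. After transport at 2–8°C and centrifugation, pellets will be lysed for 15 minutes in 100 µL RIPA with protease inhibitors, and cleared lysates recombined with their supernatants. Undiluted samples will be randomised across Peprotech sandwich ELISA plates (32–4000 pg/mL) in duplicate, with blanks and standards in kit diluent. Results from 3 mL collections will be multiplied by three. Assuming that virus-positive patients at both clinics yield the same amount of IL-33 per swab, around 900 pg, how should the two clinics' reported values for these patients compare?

The added RIPA brings the final volumes to about 1.1 and 3.1 mL, so 900 pg gives roughly 820 pg/mL in PBS and 290 pg/mL in transport medium. Tripling the latter gives 870, about 6% higher. Both readings lie well within the standard curve.

Neither matrix matches the kit diluent, so interference need not cancel between clinics. However, transport medium is mainly buffered salts, sucrose, albumin and gelatin, which a washed sandwich assay generally tolerates. Any background would be tripled, but even an offset of 30 pg/mL would add only 10%. That would matter chiefly for samples near the detection limit.

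RIPA also differs, making up about 9% of one sample and 3% of the other. With a typical recipe, SDS remains below 0.01% and is accompanied by nonionic detergent, so substantial suppression is unlikely, although the PBS samples could read slightly lower.

The clinics should therefore report similar values, roughly 800–900, with the transport-medium clinic slightly higher. Multiplying by the actual volumes, 1.1 and 3.1 mL, removes the arithmetic difference and gives pg per swab. A blank and a spike in each medium with its share of RIPA would confirm comparable recovery.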